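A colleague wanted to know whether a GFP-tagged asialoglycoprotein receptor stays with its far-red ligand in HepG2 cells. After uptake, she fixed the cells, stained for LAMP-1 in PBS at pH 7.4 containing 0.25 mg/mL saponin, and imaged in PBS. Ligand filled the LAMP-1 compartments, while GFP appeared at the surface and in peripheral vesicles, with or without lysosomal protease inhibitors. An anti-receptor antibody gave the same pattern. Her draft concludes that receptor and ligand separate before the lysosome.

Her conclusion is sound. Missing GFP is suspect when fixed cells are imaged unpermeabilized, because the lysosomal tag can remain dark, possibly through lingering acidity. Her staining already opened the membranes with saponin at neutral pH, so that concern does not apply. The inhibitor and antibody results also argue against a digested tag. She should proceed with routine colocalization measurements and report that receptor was not detected in LAMP-1 compartments of permeabilized cells, consistent with its being sorted away from the ligand.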